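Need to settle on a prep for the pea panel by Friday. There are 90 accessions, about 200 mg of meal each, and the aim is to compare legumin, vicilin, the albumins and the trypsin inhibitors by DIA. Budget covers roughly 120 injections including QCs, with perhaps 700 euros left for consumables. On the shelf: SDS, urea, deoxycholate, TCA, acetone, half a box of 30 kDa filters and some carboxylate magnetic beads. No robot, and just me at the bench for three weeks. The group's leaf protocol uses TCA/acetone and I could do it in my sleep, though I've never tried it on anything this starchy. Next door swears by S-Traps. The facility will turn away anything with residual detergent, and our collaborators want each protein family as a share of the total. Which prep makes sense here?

I'd use hot SDS extraction and SP3 on your beads. SDS recovers all four families well, whereas TCA/acetone pellets redissolve unevenly and could skew the shares.

1. Extract 20 mg of fine meal in 1 mL of 4% SDS, 100 mM Tris pH 8 for 30 minutes at 50 °C. Spin out the starch before heating further, or it will gel.
2. Measure protein by BCA. Reduce 50 µg with 10 mM DTT at 95 °C for 10 minutes, cool, and alkylate with 30 mM iodoacetamide, which keeps the inhibitors inactive.
3. Bind to 500 µg of beads in 70 to 80% ethanol. Wash three times with 80% ethanol, changing tubes at the last wash to limit SDS carryover.
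4. Digest overnight at 37 °C in 50 mM ammonium bicarbonate with trypsin at 1:25, then desalt.

Pilot two contrasting accessions in triplicate and get the facility's approval. That leaves room for 90 samples, 12 pooled QCs and 12 repeat preps, in randomised batches of about 24.

Report each family's summed intensity over the total, counting shared peptides once, as an estimated share. Check that your database includes PA1, PA2 and the Bowman-Birk inhibitors.

S-Traps are the fallback if the beads clump badly, but would compete with trypsin for your budget. The filters are too slow for 90 samples.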